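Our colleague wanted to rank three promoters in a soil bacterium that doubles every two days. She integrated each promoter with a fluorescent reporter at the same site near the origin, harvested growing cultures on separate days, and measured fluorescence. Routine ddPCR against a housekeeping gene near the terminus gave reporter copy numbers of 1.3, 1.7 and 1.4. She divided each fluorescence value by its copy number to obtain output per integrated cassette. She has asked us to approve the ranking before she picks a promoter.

Dividing by a housekeeping-based copy number is standard, but it assumes that one cassette gives a ratio of 1, which can fail in growing bacteria. Partly replicated chromosomes contain the origin region twice and the terminus once. All three strains could carry one cassette, and her divisors could reorder the promoters merely through differences between harvests.

The two-day doubling time offers no protection. The origin/terminus ratio is 2^(C/τ), where C is replication time and τ is doubling time. Borrowing a fork speed from E. coli makes C/τ look tiny, but a slow grower may also replicate slowly. Replication lasting a little over half a doubling time gives about 1.5.

Before we approve the ranking, she should do the following.

1. Choose a single-copy gene within about 10 kb of the cassette, outside the homology arms and absent from the vector.
2. Duplex it with the reporter assay. Calculate λ = −ln(negative droplets/total droplets) for each channel, and take λ_reporter/λ_neighbor as the copy number.
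3. Measure the native insertion-site sequence against that neighbor in replicate wild-type cultures at the same growth stage. Provisionally expect 1.0–1.2, with more scatter if DNA is scarce.
4. Measure neighbor/housekeeping in wild type and each engineered strain. To reuse an old value, divide it by neighbor/housekeeping from the same extract. A shared correction factor would miss any variation between harvests.
5. Test any strain reproducibly above baseline for vector backbone and extra insertions. Confirm each locus by spanning PCR or sequencing.

If reporter/neighbor is near 1 and neighbor/housekeeping is similarly elevated in wild type and the engineered strains, she should assign one cassette to each and rank the promoters without her original divisors, using cultures at matched growth stages. Evidence on the size of this bias in slow growers is thin, so her own controls should set the acceptance range.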